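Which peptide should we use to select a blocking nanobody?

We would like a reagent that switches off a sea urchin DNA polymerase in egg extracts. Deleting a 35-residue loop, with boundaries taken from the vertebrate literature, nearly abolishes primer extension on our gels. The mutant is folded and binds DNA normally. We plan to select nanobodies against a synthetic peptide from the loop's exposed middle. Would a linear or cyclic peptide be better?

Before buying either, check that the middle matters. Your deletion may also remove an ordered hinge residue that positions the primer. That alone can cripple catalysis while sparing folding and binding, and a nanobody against the middle might then inhibit nothing.

Place both endpoints on a DNA-bound homolog structure and identify nearby contacts, or use conserved edge arginines and lysines as candidates. Make an interior deletion sparing them, your original deletion with only the suspect restored, and an alanine mutant of each suspect in the intact enzyme. If nothing stands out, shorten the deletion from each side separately. Compare these with wild type and the original mutant over a thousandfold titration, asking how much enzyme gives equal extension.

If the first two are active and the point mutant is weak, the hinge is responsible. Select against the folded polymerase domain and screen for inhibition. If the interior deletion is folded yet weak, the middle is a reasonable target, and a cyclic peptide may mimic it better. You will still need to confirm inhibition in extract.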